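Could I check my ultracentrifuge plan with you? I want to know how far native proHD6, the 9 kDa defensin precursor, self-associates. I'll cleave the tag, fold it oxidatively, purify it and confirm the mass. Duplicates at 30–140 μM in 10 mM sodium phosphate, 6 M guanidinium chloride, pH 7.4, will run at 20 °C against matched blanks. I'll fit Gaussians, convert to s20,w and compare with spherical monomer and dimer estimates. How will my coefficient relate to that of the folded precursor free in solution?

At first glance, converting to s20,w should give you the precursor's coefficient in water, ready to compare with roughly 1.5 S for a spherical monomer and 2.4 S for a dimer. Could the phosphate make the answer buffer-specific? Ions can shift association, but any effect of 10 mM phosphate will be swamped here by the 6 M guanidinium chloride.

That is the real difficulty, because it is a strong denaturant. Your disulfides will survive, but the chain will largely unfold and noncovalent oligomers should fall apart. Both changes slow sedimentation. The conversion corrects for solvent density and viscosity, but cannot restore shape or association, and matched blanks won't help. You would probably see one slow species at every concentration, even if the native protein readily dimerises.

So expect your coefficient to be lower than that of the folded precursor, and to tell you essentially nothing about native association. Run the same series in phosphate with about 150 mM NaCl and no guanidinium, keeping one denatured sample as a dissociated reference.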